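When does measuring length miscount molecules?

One case is the tally of small interfering RNAs in LCMV infection. Accepting every viral read of 21–23 nucleotides also admits fragments that probably come from messenger RNA ends, so the silencing response can look larger than it is.

Another is mapping transcription starts by withholding a nucleotide to stall the polymerase. If the stall leaks, RNA from a later start can grow to the length predicted for an earlier one. In each case, two origins give one length, and the anticipated origin absorbs both.

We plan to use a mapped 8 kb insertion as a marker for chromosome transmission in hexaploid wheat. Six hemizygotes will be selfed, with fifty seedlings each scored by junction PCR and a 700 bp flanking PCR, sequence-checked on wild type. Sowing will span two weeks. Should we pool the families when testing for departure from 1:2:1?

Either analysis assumes that length identifies the intact allele.

| Measurement | Assumed source | Other source |
|---|---|---|
| 21–23 nucleotides | Interfering RNA | Terminal fragment |
| Transcript length | Earlier start | Read-through |
| 700 bp | Intact allele | Another subgenome's copy (homeolog) |

The PCR case differs in that the other source may appear only in homozygotes, where both preferred templates are too long to amplify. Wild-type checks can therefore pass while homozygotes are entered as hemizygotes. All six families would share the error, so they could agree nicely, and pooling would strengthen a false claim of distorted inheritance.

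Settle the calls in one family first. Sequence the flanking band from its two-band seedlings and compare it with all three subgenomes. Homeolog sequence indicates probable homozygotes, so redesign the primers' 3' ends and rescore. Then pool families if their ratios agree. If the bands are on target but homozygotes remain absent, suspect an abnormal insertion, try both junctions, and choose another insertion as the marker.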